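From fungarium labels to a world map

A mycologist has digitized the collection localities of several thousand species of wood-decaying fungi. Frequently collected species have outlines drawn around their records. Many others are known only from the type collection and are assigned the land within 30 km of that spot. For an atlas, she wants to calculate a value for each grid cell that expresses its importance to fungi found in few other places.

Suppose each species spreads one unit of importance evenly over its true range, T. Its weight in any occupied cell is then proportional to 1/T.

We observe only the mapped area, A. A fungus collected once receives A = π × 30² ≈ 2,827 km², whatever T may be. Using 1/A thus inflates its local weight by T/A, about 35-fold if T is 100,000 km². One productive expedition yields many such species, and their errors accumulate in the same circle.

A correction should make weights nearly equal across the areas that sparse records cannot distinguish, yet approach 1/A for large ranges. Adding a constant does both:

**w = 1/(A + c)**

To size c, consider the weight of the once-collected fungus relative to one mapped over 100,000 km², which may be no more widespread in reality:

R = (100,000 + c)/(2,827 + c)

With c equal to one circle, R is still 18. It becomes modest only when c approaches the plausible true ranges. At **c = 60,000 km²**, some twenty circles, R is 2.5, while the advantage over a million-km² species remains 17-fold. As c grows without limit, all weights become equal and the map shows simple richness.

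The algebra cannot fix the best value, and 60,000 km² is a judgment from the appearance of maps, untested against true ranges. Start there, sum w over all species in each equal-area cell, and mark the top 10% of land. Repeat at 0, 5,000, 15,000, 30,000 and 120,000 km². Select the least damping that removes most circles around collecting sites without losing established small centers, and identify the centers that depend on it. Truly tiny ranges argue for a lower constant.

Because effort appears nowhere in the formula, some bias survives. Finish by comparing the result with a smoothed map of specimen density.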